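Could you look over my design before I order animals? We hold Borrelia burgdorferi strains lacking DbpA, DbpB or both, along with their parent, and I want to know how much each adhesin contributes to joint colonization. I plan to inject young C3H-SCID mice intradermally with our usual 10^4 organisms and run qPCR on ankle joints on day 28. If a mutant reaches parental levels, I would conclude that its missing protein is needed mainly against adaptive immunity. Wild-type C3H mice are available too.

Settle the dose first. The double mutant is clearly defective in normal mice at 10^4 organisms, yet in SCID mice it can match its parent at that dose and fall behind at about 10^3. That dose effect rests on anecdotal evidence, and it isn't established for single mutants, so check your own strains.

1. Give small SCID groups each strain intradermally at 10^4 or 10^3, and measure joint burdens on day 28. A dose works if the parent infects reliably and the mutant is clearly lower.
2. Choose a dose for the main comparison. Keep 10^4 if the strains separate at both doses, and take 10^3 if they separate only there. If neither separates them, move closer to the parent's infectious threshold. Strains you compare must receive the same dose.
3. To learn when a defect begins, sample the injection site of normal mice on day 3. Keep another group to day 28 for antibodies against an antigen all the strains make. The parent should be readily detected early and induce antibodies. An early mutant deficit without later antibodies fits a failure to establish, though immunity could still act later.
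4. To estimate the immune contribution, run both hosts at the same doses and test the strain-by-host interaction. Lowering only the SCID dose confounds host with dose. This costs more mice, and how cleanly it will resolve the contribution is unknown.

Why would a larger inoculum hide a defect? Nobody knows for sure. One guess is that a poor colonizer catches up as burdens approach a ceiling, but adaptive immunity may also really help remove a weakened mutant. DbpA does aid colonization without adaptive immunity, so equal burdens cannot simply be taken at face value.

Order the pilot animals now, and size the joint experiment once you have a dose.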